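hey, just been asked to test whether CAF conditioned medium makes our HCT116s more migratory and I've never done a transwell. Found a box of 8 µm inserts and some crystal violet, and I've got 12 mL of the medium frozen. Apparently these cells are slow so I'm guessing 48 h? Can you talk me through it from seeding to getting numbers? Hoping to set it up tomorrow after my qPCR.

I'd start with 24 h, since HCT116s migrate slowly but divide quickly, and by 48 h extra growth could look like migration. Run a spare pair to 48 h in case counts are low.

Tonight, switch the cells to 0.5% FBS and thaw about 4 mL of conditioned medium in the fridge. Tomorrow, assuming 24-well inserts, coat the undersides with 10 µg/mL fibronectin or collagen I for an hour at 37°C during your qPCR, which helps these cells cross.

Spin the medium to clear debris and add 600 µL per lower well. Run triplicates against unconditioned medium with matching base and serum, plus 10% FBS as a positive control. Seed 100,000 well-dispersed cells per insert in 200 µL serum-free medium, checking for bubbles underneath. Also grow cells in both test media in an ordinary plate and count them at the end to check for growth differences.

To finish, rinse the inserts in PBS, fix in methanol for 10 minutes and stain with 0.1% crystal violet for 20. Rinse in water, gently swab the inside clean with damp cotton buds and air dry. Look at the lower wells before binning them, especially at 48 h, since cells can cross and then drop off. If there are more than a few, count those too and report them separately.

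Photograph five preset fields per insert at 10x and count in Fiji, ignoring the small round pores. Average per insert and express as fold over control. Aim for three independent runs, so aliquot the remaining medium when you first thaw it.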